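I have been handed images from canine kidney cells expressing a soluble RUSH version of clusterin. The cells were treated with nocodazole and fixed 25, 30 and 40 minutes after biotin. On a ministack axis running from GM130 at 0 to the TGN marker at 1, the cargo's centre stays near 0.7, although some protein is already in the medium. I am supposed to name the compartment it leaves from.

A quick answer of "trans cisterna" could miss cargo already concentrating in the TGN, since fresh cis arrivals drag the average backwards. I'll chase for at least 60 minutes, until the ER empties, and see whether the signal advances. I also need immunogold EM at 30 minutes to look for separate cis and TGN pools. Then I'll blot a furin-site version: mostly intact protein in cells and only cleaved protein in medium would support passage. All three should agree. Findings differ between labs and come mainly from HeLa, so I must check our cells.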